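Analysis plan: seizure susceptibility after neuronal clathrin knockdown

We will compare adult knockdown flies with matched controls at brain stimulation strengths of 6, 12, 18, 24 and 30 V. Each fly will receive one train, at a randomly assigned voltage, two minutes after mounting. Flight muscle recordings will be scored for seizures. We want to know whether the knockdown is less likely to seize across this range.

Non-responders are hard to interpret when each fly is taken through a rising series of voltages. Flies with pan-neuronal AP-2µ knockdown, for example, seldom seize on a series from 5 to 30 V, although most do on one from 20 to 30 V. A fly that starts low reaches the upper steps with more trains, more time mounted and more monitoring behind it. A claim of resistance from that design calls for both series to be run side by side.

Here, every fly receives a single train at the same short interval after mounting. A fly tested at 30 V has the same history as one tested at 6 V, and there are no earlier steps to affect either. The ordinary direct comparison is therefore appropriate.

1. We will interleave genotypes and assigned voltages within sessions, so that daily variation is shared across groups.
2. We will define a seizure and the criteria for a technically failed recording before testing. A scorer unaware of genotype will apply both.
3. For each genotype and voltage, we will report the number seizing divided by the number validly tested, with a binomial confidence interval. Flies that do not seize will remain in the denominator.
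4. We will fit a logistic regression of seizure outcome on genotype, voltage and session, with one observation per fly. We will check the fit against the observed fractions and examine whether the genotype difference changes with voltage.
5. We will estimate the voltage at which half the flies seize only where the tested range spans that point. Individual flies will have a yes-or-no outcome at their assigned voltage.
6. If the knockdown's seizure probability is clearly lower than the control's, we will report it as less susceptible to a single train over this range, and proceed without adding any ladder groups.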